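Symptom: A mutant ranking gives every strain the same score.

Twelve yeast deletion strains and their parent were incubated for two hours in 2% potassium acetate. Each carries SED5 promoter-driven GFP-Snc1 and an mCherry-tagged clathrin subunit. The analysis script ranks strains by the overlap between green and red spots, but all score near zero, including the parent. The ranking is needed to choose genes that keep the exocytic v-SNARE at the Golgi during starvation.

Cause: Neither label reports the compartment under these conditions, so a mutant has no signal to lose. Weakly expressed Snc1 becomes diffuse in nearly all starved cells, although its paralog Snc2 remains bright on the trans-Golgi network (TGN). Clathrin also leaves the Golgi as PI4P drops. Tandem GFP will not recover Snc1 foci.

Solution: Set the ranking aside and rebuild the assay in the parent.

1. Switch to Snc2, which is the essential change. Integrate one N-terminal GFP at SNC2 under the SED5 promoter. Retain the Snc1 parent for comparison.
2. Replace clathrin with the integral protein Drs2, bearing three C-terminal mCherry copies. Keep Snc2 green because its mCherry fusion is dim. N-terminally tagged Tlg2 is an alternative for the early TGN. Check Snc2 against Drs2 directly, as their known overlap is with Tlg2.
3. Examine growing cultures. Look for four to six TGN puncta per cell, with Snc2 on internal structures and large-bud necks but seldom at the surface.
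4. Image soon after the shift and again later, within about three hours. Drs2 should form one to three enlarged foci that dwindle in number. Roughly a tenth of normal cells may have none.
5. Tabulate the fraction of cells with foci in each channel before calculating overlap. This separates mutants that lose the compartment from those that lose only Snc2 from it. As a rough guide, correlations with Tlg2 about double on starvation, to around 0.7.
6. Acquire whole-cell stacks about every ten seconds. Tlg2 arrives and departs before Drs2, and Snc2 also visits small structures and briefly touches Grh1-positive CUPS, so imperfect overlap in one frame need not be a defect.

Now rank the rebuilt mutants against the parent at matched times. These expectations rest on one background and medium, and the promoter only approximates native expression, so let your own parent set the baseline.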